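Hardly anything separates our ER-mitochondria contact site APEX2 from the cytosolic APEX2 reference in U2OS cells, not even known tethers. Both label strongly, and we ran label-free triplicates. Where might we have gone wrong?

Most likely, much of your APEX2 is outside the contacts. They occupy little membrane, so excess bait spreads out and labels the same cytosol as the reference. I'd consider these causes in order.

1. The bait is overexpressed or mistargeted. Stain its tag alongside TOM20 and an ER marker, and blot for cleaved, free APEX2. If it is widespread, use weaker induction or sort for dim cells. If it is cleaved, change the linker.
2. The beads are saturated, which compresses ratios when labelling is strong. Blot the flow-through with streptavidin and reduce the input until capture is nearly complete.
3. Background dominates. Keep peroxide to 30 to 60 seconds, quench with fresh ascorbate, Trolox and azide, and wash the beads with 1 M KCl, carbonate and 2 M urea. A no-peroxide sample reveals nonspecific binding.
4. The analysis hides the difference. Inspect raw intensities for VAPB, PTPIP51 and PDZD8, since filtering or imputation can erase proteins found only with the bait.

Start with the existing data. If outer mitochondrial and ER membrane proteins aren't enriched even as groups, suspect targeting or capture, and do the imaging and blots. If they are, you mainly need precision, so use TMT with four replicates, adding references on each membrane to identify what is contact-specific.

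Should contrast stay poor, try a 15-second reaction or a biotin-phenol dilution series on both constructs, since excess radicals may label well beyond the bait. Whether this matters in the cytosol is uncertain, so blot the pulldowns for better tether enrichment. Failing that, switch to split-TurboID or Contact-ID, which are active only where the two membranes meet.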